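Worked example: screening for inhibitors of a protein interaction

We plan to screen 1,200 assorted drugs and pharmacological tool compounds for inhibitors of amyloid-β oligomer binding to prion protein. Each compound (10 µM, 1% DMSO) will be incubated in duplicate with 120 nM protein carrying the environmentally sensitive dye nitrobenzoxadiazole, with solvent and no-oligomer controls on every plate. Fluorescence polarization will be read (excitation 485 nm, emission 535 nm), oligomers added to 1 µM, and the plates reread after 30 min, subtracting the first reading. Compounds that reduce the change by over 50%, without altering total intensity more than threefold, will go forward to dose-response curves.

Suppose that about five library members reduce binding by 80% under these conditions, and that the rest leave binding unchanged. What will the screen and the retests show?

The screen should recover most of the five inhibitors, mixed with false hits that may outnumber them and also give convincing dose-response curves.

Polarization is an intensity-weighted average. A free fluorescent compound as bright as the probe roughly halves the binding signal while only doubling total intensity, so somewhat brighter ones satisfy both hit criteria. Subtracting the first reading removes the offset but leaves this compression. If just 0.5% of the library behaved this way, there would be six false hits. The interference is reproducible and grows with concentration, so duplicates and retests will preserve it.

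Check compound-only fluorescence, then confirm hits by an independent binding assay, such as a washed ELISA.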